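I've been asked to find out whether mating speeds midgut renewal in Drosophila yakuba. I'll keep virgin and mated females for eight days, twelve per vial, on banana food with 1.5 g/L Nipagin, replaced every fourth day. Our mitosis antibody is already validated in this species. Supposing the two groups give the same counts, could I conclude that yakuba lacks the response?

Poor antibody recognition would be the first doubt, but the validation answers it. My difficulty is that withholding the treatment also withholds something that may maintain the environment. Two groups can then match because each is being stimulated, one by the treatment and one by its living conditions.

My virgins will lack larvae, whose burrowing probably discourages microbial overgrowth. If microbes drive their stem cells as hard as mating drives the others, I'd wrongly announce that this species has no response.

Melanogaster virgins can get slimy food at this preservative level, with raised renewal that hides the mating effect. I can only suspect the same of yakuba, so I'll inspect surfaces daily and see whether the matching counts are both high or both low. Given film or high counts, I'll repeat both groups on the original food and on 3 g/L Nipagin with daily transfers, matching solvent and checking that this species tolerates it. If virgin counts drop and a difference appears, I'll put the first null down as probably due to husbandry.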